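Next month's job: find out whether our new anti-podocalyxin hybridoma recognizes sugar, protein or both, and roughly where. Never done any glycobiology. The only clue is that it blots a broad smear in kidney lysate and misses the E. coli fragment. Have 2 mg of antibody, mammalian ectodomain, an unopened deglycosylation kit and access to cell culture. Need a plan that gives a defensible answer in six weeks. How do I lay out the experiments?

Start with enzyme digests, then confirm with cells that alter glycosylation. The smear is typical of podocalyxin, and the negative E. coli fragment could reflect missing sugars, folding or sequence.

1. In week 1, isotype and titrate the antibody. Order fragment constructs, a podocalyxin antibody against a peptide epitope, and biotinylated PNA. Check that your kit includes sialidase and O-glycosidase.
2. In week 2, digest 2 µg portions of ectodomain with PNGase F, sialidase, sialidase plus O-glycosidase, and everything together. Include mock digests and the kit's control glycoprotein. Blot with both antibodies, starting at 1 µg/mL. Increased PNA binding confirms desialylation.
3. In weeks 3 and 4, express the ectodomain and three overlapping tagged fragments in HEK293 cells, normalizing by tag. Include the mucin and globular domains on their own, since a glycan-reactive antibody can sometimes miss a larger piece yet bind a domain within it. Compare ectodomain made with 5 µM kifunensine, which blocks N-glycan maturation, and in COSMC knockout cells, which truncate O-glycans.
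4. In weeks 5 and 6, repeat the decisive results and test unglycosylated peptides across any positive region. If sugar matters, test unrelated mucins or use a glycan array, booked early.

Glycan-dependent binding to unrelated proteins indicates sugar recognition. Needing both glycans and one particular region suggests a combined epitope, while binding a bare peptide establishes protein recognition. Treat a positive fragment's location as provisional until deleting that region from the ectodomain reduces binding, because sugars elsewhere may serve equally well.

Surviving digestion doesn't prove a protein epitope, because O-glycosidase leaves many extended O-glycans intact. Desialylated podocalyxin can also run more slowly, so keep the whole blot.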